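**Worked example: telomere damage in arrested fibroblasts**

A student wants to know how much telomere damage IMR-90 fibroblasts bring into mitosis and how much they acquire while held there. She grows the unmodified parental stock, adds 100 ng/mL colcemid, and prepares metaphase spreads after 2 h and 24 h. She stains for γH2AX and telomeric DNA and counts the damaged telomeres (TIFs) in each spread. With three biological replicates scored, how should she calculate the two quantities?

These cells are unmodified, so their shelterin is intact. With normal shelterin, telomeres stay protected for about four hours of mitotic arrest, and a 2 h harvest falls well within that delay. The student can therefore use the standard calculation.

Within each replicate, she takes the mean TIFs per spread at 2 h as the damage inherited from interphase. She then calculates damage acquired during arrest = mean at 24 h − mean at 2 h, and reports both quantities with their variation across the three replicates.

The calculation becomes unsafe when the protective protein itself is altered. A single substitution in the TRF2 basic domain can apparently shorten the delay, so that foci formed in mitosis are already present at 2 h and get credited to interphase. Anyone studying such alleles must count untreated interphase nuclei for each one. If nuclei match the wild-type rescue while 2 h spreads exceed it, mitotic deprotection has been accelerated.

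Nothing in this student's experiment would shorten the delay, and her two sets of spreads are sufficient.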